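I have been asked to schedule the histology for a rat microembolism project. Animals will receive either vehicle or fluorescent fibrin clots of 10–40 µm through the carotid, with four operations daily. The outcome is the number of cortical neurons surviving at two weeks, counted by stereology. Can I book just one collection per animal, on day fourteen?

That leaves a long stretch unobserved, and whatever is cleared or restored during it will escape me. In rats, clots of this size can become undetectable within a day. If I were counting emboli, I would need brains from the first hours, or I might conclude that none had arrived.

But would their disappearance erase what I am counting? A clot can kill neurons and then be removed, and adult cortex does not meaningfully replace those cells. Any loss will still be there. If rapid clearance spares some neurons, that is part of the true two-week outcome.

So I will book one collection, fourteen days after each operation. I will balance clot and vehicle animals across surgical days, code the slides and count as usual. This question needs no early groups.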